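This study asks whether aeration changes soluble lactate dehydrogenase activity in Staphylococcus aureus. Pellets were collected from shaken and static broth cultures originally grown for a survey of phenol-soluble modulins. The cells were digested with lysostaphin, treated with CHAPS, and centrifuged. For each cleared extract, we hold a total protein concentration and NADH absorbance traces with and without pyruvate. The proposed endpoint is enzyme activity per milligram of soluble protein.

A cleared lysate contains only what stays in solution after centrifugation. That matters for surface phenol-soluble modulins, which are recovered less well after lysis than by washing intact cells, possibly because they adsorb to released proteins or lipids. Our endpoint, however, concerns a soluble cytoplasmic enzyme, so breaking the cells is necessary and the supernatant is the intended fraction. We will therefore analyze the existing extracts. We will subtract the pyruvate-free rate from each initial rate, convert to activity, divide by the protein mass assayed, and compare conditions across independent cultures.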